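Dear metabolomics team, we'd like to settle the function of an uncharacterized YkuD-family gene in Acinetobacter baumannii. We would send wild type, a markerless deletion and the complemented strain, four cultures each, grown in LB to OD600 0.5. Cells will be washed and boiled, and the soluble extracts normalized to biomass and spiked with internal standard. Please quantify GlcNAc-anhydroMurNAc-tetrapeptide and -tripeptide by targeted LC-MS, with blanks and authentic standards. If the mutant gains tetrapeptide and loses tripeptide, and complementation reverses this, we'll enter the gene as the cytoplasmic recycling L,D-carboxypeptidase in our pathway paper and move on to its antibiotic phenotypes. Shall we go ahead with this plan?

Most of a cell's muropeptide material sits in the wall, and the soluble intermediates are a small pool through which a substantial fraction of that wall passes each generation. The pool's composition therefore depends on what the wall delivers as well as on what cytoplasmic enzymes remove.

Could the measurement itself mislead? Boiling stops enzymes quickly, matched growth and biomass make the extracts comparable, and standards and blanks address identity and background. Four cultures should resolve a severalfold change, while the markerless deletion and complementation deal with polarity and secondary mutations. A reversible shift could fairly be attributed to this gene.

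But where would the shift originate? YkuD proteins commonly work in the periplasm, where they can remove the terminal D-alanine from wall tetrapeptides. Suppose, for illustration, that such an enzyme makes the released fragments 80 percent tetrapeptide and 20 percent tripeptide. Deleting it might give 95 and 5 percent. Tetrapeptide supply would rise by about a fifth, tripeptide supply would fall fourfold, and complementation would reverse both. Your criterion could be met by a protein that never touches a cytoplasmic recycling intermediate.

Would the size of the change distinguish them? A very large tetrapeptide buildup would favor a recycling block, but NagZ and AmpD also consume these fragments, so a real block might produce only a modest rise. Wall composition would not be decisive either, because unprocessed tetrapeptides can be recycled back into the wall.

Send the cultures, but make the annotation depend on two additions. First, establish the protein's location by fractionating cells expressing a functional tagged copy, with cytoplasmic, periplasmic and membrane markers. Second, incubate purified protein with your tetrapeptide standard, alongside a catalytic cysteine mutant, and measure tripeptide formation by the same method.

If the protein is cytoplasmic, makes tripeptide and gives the predicted metabolite shift, enter it as the recycling L,D-carboxypeptidase. If it is exported, pursue it as a wall-modifying enzyme. If it is cytoplasmic but inactive on this substrate, report the metabolite phenotype and leave the reaction unassigned.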